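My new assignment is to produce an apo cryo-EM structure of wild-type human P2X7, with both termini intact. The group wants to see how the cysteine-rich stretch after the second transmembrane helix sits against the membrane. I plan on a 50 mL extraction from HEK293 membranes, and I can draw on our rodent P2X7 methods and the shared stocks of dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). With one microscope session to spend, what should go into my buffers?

I should extract in 40 mM DDM plus about 17 mM CHS Tris salt. For 50 mL, that comes to about 1.02 g of DDM and 0.52 g of the salt, near enough 2:1 by weight. A ready-made 5:1 mixture would bring in only about 0.2 g of CHS with the same DDM, so I need to weigh out my own.

My instinct would have been to reuse the mouse figure of 8 mM, since it gives a whole mouse receptor. But rodent success is no assurance here. With the human protein, low-CHS preparations can produce a convincing ectodomain and pore with hardly anything beneath them. The cap, ballast and C-cys anchor drop out together in one class of particles, and the anchor is exactly what I am being asked to see.

I can't conclude that 8 mM would fail, or that 17 mM is the ideal. What I can rely on is that the higher amount gives wild-type human maps with this region present, and that is reason enough when I have a single session.

My order of work will be:

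1. Homogenize the membranes in Tris-buffered saline with 15% glycerol.
2. Add the detergent mixture, bring to 50 mL, solubilize and spin out the debris.
3. Affinity purify with 1 mM DDM, 0.2 mM CHS and 5% glycerol in Tris-buffered saline at pH 8.0. From here on, the buffers are just the mouse ones.
4. Gel filter into 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, with no CHS.
5. Freeze grids and save an aliquot.

Should the underside of the map look thin, I'll run that aliquot on a gel to look for clipping, classify with a mask on the cytoplasmic region, and refine the complete particles if there are enough. My first job at the bench is to make up the 2:1 mixture.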